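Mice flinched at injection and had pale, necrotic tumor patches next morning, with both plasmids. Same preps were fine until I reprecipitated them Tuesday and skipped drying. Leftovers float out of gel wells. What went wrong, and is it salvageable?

Almost certainly you carried ethanol over from the undried pellets (or isopropanol, if you didn't wash). Alcohol makes samples float out of wells, stings on injection and kills tissue locally, which explains why both plasmids did it.

The DNA should be fine. Add 0.1 volume of 3 M sodium acetate, pH 5.2, and 2.5 volumes of ethanol, pellet, and wash twice with 70% ethanol to clear any excess salt too. Spin again briefly, pipette off the last drops, and air-dry for 5 to 10 minutes, or until no liquid remains and the edges turn translucent. Redissolve in sterile, endotoxin-free vehicle. Before dosing, remeasure the concentration and confirm that an aliquot sinks in loading dye and is still mostly supercoiled. Recheck endotoxin after the extra handling, and make fresh preps if it fails.

The injected tumors aren't salvageable for efficacy or immune readouts, because partial ablation changes both growth and inflammation. Stop using those tubes and have the vet see the mice today about analgesia and your ulceration endpoints. Record the deviation and exclude every exposed animal from that dose onward, including those without visible patches. Earlier measurements remain usable, but plan on replacing those mice.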